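A rat recovering from spinal injury is placed on a turning rod, and simply lets go. Its score is zero seconds, although it may be quite able to step. The rod records ability only when willingness comes with it. Whenever a score needs two things, a zero can't tell you that the first was missing.

Now let's move to the aquarium.

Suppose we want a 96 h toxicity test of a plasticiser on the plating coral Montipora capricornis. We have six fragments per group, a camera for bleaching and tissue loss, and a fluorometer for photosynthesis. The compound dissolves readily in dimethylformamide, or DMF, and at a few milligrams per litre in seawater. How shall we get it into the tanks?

You might suggest DMF with a solvent control. But for ability, read stress, and for willingness, read progression to visible damage. Our control could score zero while the animal is disturbed, and we'd acquit the solvent.

In the related Montipora digitata, DMF can provoke ejection of digestive filaments below the conventional 100 µL/L. Death, tissue loss, bleaching and photosynthetic yield reveal nothing at 1,500. The mechanism is unknown, and in our species we can only suspect the same.

You can't take willingness out of a rat test, but you can take out a solvent. Stir excess compound in seawater, in glass, for 48 h, settle it for an hour, and dilute the central 80%, measuring what you get. If you're forced to use DMF, aim for 6 µL/L or less, and look for ejected filaments in both solvent and seawater controls.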